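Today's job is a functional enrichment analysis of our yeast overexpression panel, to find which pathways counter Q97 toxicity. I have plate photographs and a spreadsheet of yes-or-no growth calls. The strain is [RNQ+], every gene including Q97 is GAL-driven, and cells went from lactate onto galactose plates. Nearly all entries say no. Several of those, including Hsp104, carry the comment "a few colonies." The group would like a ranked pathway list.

The routine move is to feed the yes calls into an enrichment test, but that would inherit a scoring rule that rejects our positive control. With both proteins induced at plating, Q97 can aggregate before a suppressor takes effect. My ranking could mostly reflect which genes act fastest.

First I will count colonies in the photographs. A repeated excess over vector makes a gene a provisional hit, perhaps one that slowly depletes Rnq1 seeds.

What I need most is a replating after overnight induction. I will request fresh transformants from a common stock, grown in selective lactate at 30°C and divided between lactate and selective 2% galactose for the night. Both sets get normalized and spotted in tenfold steps on galactose and glucose. I will assign yes to reproducible, even growth above vector in the preinduced set, without demanding equal glucose spots, since Q97 kills during preculture.

The basis for this is slim, so we will first check that it separates Hsp104 from vector. After retransformation and a Q97 expression check, I can run the enrichment with the tested panel as background.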